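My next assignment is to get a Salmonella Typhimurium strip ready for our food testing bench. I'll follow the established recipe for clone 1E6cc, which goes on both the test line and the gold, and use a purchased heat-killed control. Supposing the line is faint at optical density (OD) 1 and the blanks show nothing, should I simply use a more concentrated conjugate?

One clone in both positions makes me pause, because lumpy skin disease virus strips of that design fade with added gold. The direction isn't consistent between labs, so what matters is which assay I have. Mine is the 1E6cc recipe, whose signal rises with conjugate until background sets a ceiling around OD 4–6. At OD 1, I have room to go up. I'll keep the volume unchanged, check duplicate blanks and weak positives at OD 2 along the way, and raise the conjugate to OD 4 with the same controls.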